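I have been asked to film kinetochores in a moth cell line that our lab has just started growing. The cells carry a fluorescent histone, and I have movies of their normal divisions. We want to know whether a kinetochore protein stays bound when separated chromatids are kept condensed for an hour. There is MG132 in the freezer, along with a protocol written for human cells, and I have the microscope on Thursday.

Ordinarily I would watch the sisters part and then add the drug, but that only works if it acts before the remaining cyclin B is destroyed. At 20 µM it does so in human U2OS and RPE1 cells. Drosophila S2 cells need a head start of roughly 30–60 minutes, a figure based on few cells. I cannot assume either timing for a moth.

Thursday must therefore be a pilot. I will mark many metaphases in drug-free medium, image them once, add MG132 to 20 µM and note the time. With the drug left in, I will revisit them about every five minutes for two hours or more.

For each cell, I will subtract addition time from anaphase onset time and plot its fate against that lead time. I am looking for an interval, after the normal exits and before cells stick in metaphase, in which chromatids separate and stay condensed long after untreated cells rebuild nuclei. If it lies near zero, I can dose at onset. If it lies later, I will dose whole dishes and keep the cells that separate within it.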